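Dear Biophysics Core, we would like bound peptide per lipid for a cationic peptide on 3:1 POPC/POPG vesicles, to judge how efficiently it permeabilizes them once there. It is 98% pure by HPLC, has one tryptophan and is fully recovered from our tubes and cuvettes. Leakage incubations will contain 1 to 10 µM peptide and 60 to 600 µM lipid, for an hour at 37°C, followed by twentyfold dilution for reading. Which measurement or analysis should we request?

Dear colleagues, loss to vessel walls is the customary worry with cationic peptides, but your recovery rules it out.

Your efficiency is an effect divided by an amount, and it would be convenient to get both from the same assay. Yet an amount reconstructed from an end result can inherit the influence of every stage on the way there.

For you, that shortcut would be equi-activity analysis, which fits equally leaky doses against lipid concentration. Its partition coefficients are apparent even when the lines look perfect, and can reach about eight times the tryptophan values. The evidence covers one system, and the likely explanation, that efflux also depends on insertion and defects, is unproven. Still, you could overcount bound peptide and so underrate each molecule's efficiency.

Please request free-peptide measurements by tryptophan spectral decomposition. Send dye-free vesicles, your buffer and a peptide stock of known concentration. We will reproduce your incubations at their concentrations before dilution, record stirred spectra with 280 nm excitation, and subtract vesicle blanks.

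Each spectrum will be fitted with two log-normal bands. One keeps the position and width of a peptide-only reference, and the other should settle near 330–335 nm if the tryptophan is buried. The free-band amplitude ratio times the reference concentration gives free peptide, and the remainder divided by lipid is your number. As the coefficient can both climb and drop with peptide or lipid concentration, send enough for a grid spanning both ranges, within which we will interpolate.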